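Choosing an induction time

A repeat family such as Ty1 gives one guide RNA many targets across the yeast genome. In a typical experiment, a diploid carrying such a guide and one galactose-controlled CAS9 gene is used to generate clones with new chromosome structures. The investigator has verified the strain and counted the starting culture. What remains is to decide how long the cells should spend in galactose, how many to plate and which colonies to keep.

Induce for two to four hours, then transfer to glucose. Most cells survive, and clones average roughly three alterations apart from aneuploidy. About half are structural rearrangements, and the remainder are loss of heterozygosity.

Extending induction to days leaves this yield nearly unchanged while reducing survival about a thousandfold. Cells that go on cutting mostly die, so the colonies come mainly from cells that have shed CAS9. Such colonies nevertheless carry altered genomes. Cutting probably causes the very recombination and chromosome loss that remove the gene, after which the changes already made are preserved.

Calculate the cells to plate as the colonies wanted divided by the surviving fraction. A hundred colonies require somewhat over a hundred cells after a pulse, but around 100,000 under continuous induction. Cure the guide plasmid, genotype CAS9 and retain both positive and negative clones. Record the event responsible for CAS9 loss on its own, as it was selected.

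These estimates have narrow support, so sequence a few clones before scaling up. They do not apply to haploids, and extra CAS9 copies could change them.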